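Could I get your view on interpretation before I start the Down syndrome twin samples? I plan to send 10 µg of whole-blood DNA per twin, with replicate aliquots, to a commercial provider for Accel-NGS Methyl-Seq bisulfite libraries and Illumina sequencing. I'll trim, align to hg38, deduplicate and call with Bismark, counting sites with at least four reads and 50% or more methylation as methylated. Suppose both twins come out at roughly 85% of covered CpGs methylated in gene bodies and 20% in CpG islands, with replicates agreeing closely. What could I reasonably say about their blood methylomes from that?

Bisulfite sequencing relies on clean DNA, a good reference genome and methylation that is mainly 5-methylcytosine at CpGs. Human blood meets these conditions well, with little hydroxymethylation or non-CpG methylation. Trisomy 21 changes read depth on one chromosome without changing the chemistry, and 10 µg is ample.

Incomplete conversion could inflate the calls in every replicate. However, an unmethylated site covered four times needs two unconverted reads to cross the threshold. At a typical failure rate of roughly 1%, that happens at about 0.06% of such sites. Substantial inflation would require gross failure, which is unlikely with islands reading so low and would be evident in Bismark's non-CpG methylation figures.

Accel-NGS also adds a low-complexity tail that can bias calls at read ends. Trimming as the kit recommends removes it, and any remainder would be far too small to create a 65-point contrast.

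It would be reasonable to conclude that both twins show the usual human blood pattern, with mostly methylated gene bodies and mostly unmethylated CpG islands. The figures are the shares of covered CpGs that are at least half methylated, averaged across blood cell types. They show broad similarity between the twins, without establishing identity at individual loci or any effect of Down syndrome.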